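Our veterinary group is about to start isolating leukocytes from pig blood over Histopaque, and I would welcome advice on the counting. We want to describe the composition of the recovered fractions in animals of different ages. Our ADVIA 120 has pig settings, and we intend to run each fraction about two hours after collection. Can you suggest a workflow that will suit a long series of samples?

Check the differential on a few pigs before committing the series to it. With human cells, Histopaque or dextran isolation lowers the neutrophil peroxidase signal, and the ADVIA 120 assigns some neutrophils to the monocyte gate. Whether pig cells do this is not established.

For each animal, compare the automated whole-blood differential with a smear, and resolve any disagreement first. Then isolate the cells, keeping to your two-hour timing. Run the fraction, inspect its peroxidase plot and prepare a Pappenheim-stained cytospin from the same tube. Count several hundred cells, or more if monocytes need to be precise. Slides are backed by practical use on separated fractions rather than numerical validation, but they identify cells without peroxidase.

If the analyser shows extra monocytes and missing neutrophils beyond counting error, only after isolation, you have detected the problem, though not its cause. Use microscopy for composition throughout. If both comparisons agree closely enough and the neutrophil cloud has stayed in place, adopt the automated differential for that protocol and sample age. Either way, take totals from the analyser.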